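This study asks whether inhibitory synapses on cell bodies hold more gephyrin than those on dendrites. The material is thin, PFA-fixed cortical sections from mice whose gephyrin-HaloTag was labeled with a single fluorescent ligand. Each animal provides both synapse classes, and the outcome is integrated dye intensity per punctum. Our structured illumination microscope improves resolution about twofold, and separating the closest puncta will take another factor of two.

Intensities from routinely softened, expanded tissue could understate gephyrin, because SDS or protease can free labeled protein. We will therefore analyze unsoftened sections, expanded twofold by three 1-hour pure water washes. PBS would sacrifice resolution.

Beforehand, sections receive acryloyl-X (0.033 mg/ml, 1 hour), then ice-cold gel solution for 30 minutes (2.7 M acrylamide, 0.2 M sodium acrylate, 0.2 mg/ml bis-acrylamide, 2 mg/ml each APS and TEMED, 20 µg/ml 4-hydroxy-TEMPO), both in PBS, and set for 1 hour at 37°C.

Experience elsewhere varies, so a pilot section must double without damage and retain its summed signal.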